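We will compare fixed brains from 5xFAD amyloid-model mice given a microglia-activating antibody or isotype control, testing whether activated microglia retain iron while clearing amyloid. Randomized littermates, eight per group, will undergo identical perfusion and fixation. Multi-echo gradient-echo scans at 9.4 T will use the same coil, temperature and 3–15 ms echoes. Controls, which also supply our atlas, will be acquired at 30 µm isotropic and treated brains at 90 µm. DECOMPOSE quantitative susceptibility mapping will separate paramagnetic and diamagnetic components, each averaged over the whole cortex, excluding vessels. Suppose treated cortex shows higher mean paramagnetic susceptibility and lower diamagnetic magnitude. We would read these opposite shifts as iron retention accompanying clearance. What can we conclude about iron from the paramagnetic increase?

Randomized littermates, identical fixation and temperature, and vessel exclusion address the usual concerns about tissue preparation and residual blood. Voxel size, however, differs 27-fold in volume and coincides exactly with treatment.

Averaging over the whole cortex would largely remove that difference if each component were a simple sum of its sources. But DECOMPOSE fits a nonlinear model to each voxel, relating signal decay to susceptibility on the assumption that sources are much smaller than the voxel. That is reasonable for millimetre voxels, whereas plaques and their iron-bearing microglia span tens of micrometres. At 30 µm, a plaque can dominate a voxel, and much of its field appears as phase differences between voxels. At 90 µm, more of that field becomes decay within a voxel. Identical tissue can therefore yield different components, and averaging afterwards preserves the bias.

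The opposite directions of the shifts might seem reassuring, since simple cancellation should shrink both components and extra dephasing should inflate both. However, the split also depends on the reconstructed net susceptibility, which is itself sensitive to resolution. Real clearance could also lower the diamagnetic component while coarser voxels raise the paramagnetic one. If separation is imperfect, removing amyloid could even unmask iron that was already there. The proposed pattern could thus arise with no change in iron.

As designed, the paramagnetic increase supports no conclusion about iron retention. I recommend acquiring both groups with the same 90 µm protocol and reserving the 30 µm scans for the atlas, since downsampling finished component maps would not undo the bias. If the increase persists, iron staining with microglial and amyloid labels in the same brains should establish whether microglia actually hold more iron.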